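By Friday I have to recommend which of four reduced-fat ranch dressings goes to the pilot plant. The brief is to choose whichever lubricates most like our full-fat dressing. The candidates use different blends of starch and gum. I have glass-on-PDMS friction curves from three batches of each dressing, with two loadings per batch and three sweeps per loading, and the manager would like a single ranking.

My ranking depends on which curves I treat as repeats. The sweeps within a loading follow a dressing as shear and warmth change it. A heavily thickened candidate might start with much higher friction than the reference, then break down and match it. By dismissing the opening sweep as running-in, I could send the poorest initial match to the plant. A grand average would also soften its mismatch.

I will therefore average the two loadings within each batch, separately for each sweep number and speed, then take the mean and standard deviation across batches. For each candidate and sweep k, I will plot the gap μ_candidate,k(v) − μ_reference,k(v) against log speed, including the slow boundary peak. I also need to see the initial high friction recur on reloading, because a drop limited to new pins suggests conditioning.

I will rank candidates by their largest gap across the three sweeps, calling ties where batch scatter prevents a decision. No sweep is known to represent eating best, so the winner still needs tasting.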